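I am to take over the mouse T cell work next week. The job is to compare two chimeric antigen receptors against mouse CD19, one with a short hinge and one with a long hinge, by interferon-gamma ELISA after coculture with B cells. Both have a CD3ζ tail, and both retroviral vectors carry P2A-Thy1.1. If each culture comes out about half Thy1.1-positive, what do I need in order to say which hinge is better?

My instinct is to match Thy1.1-positive numbers, but that only matches transduced cells. I need to see the receptors.

In primary human T cells, one retroviral CD8-hinge CAR is poorly expressed when linked to P2A-CD34, while the marker stains well and its CD28-hinge sibling works. That is one construct, and I can't tell from it whether my mouse vectors will do the same. If one did, I would blame a hinge for missing protein.

So I'll blot the actual Thy1.1-linked cultures at similar marker frequencies, beside untransduced cells. I need an anti-CD3ζ antibody that recognizes the tail in our constructs. Five million cells per lysate and 0.2 µg/mL antibody work for human cells, so I'll start there, loading equal protein and checking GAPDH. The band above native CD3ζ will show total CAR, though not surface display.

Comparable bands will let me normalize on Thy1.1. If one is absent or much fainter, I'll remove the cassette from both vectors, confirm expression and compare the hinges that way. The blot goes on my calendar ahead of the ELISA.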